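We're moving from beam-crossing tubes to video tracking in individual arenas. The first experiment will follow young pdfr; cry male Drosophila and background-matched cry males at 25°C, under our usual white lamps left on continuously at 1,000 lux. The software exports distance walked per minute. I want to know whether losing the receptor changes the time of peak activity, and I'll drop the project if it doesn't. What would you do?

Add dim arenas before you decide. In constant light, pdfr; cry males peak about six hours after controls at 30 lux, but bright light nearly erases the delay. The cry controls hardly move, so your planned run could look like a clean negative.

Run about 30 males per genotype at both 30 and 1,000 lux, side by side, filming under infrared. Measure lux and irradiance inside the arenas. Entrain for five or six days in 12:12 light-dark, then track for nine days in constant light.

Fit a cosine to each fly's distance trace on day two, before double-mutant rhythms fade. Take circular means of the peak times, only for groups whose peaks cluster. Express mutant minus control as ((difference + 12) mod 24) − 12, and score rhythmicity and period over days three to nine.

If the gap differs between the two settings, fill in with 100 and 300 lux. Judge the project on the whole series, reporting the timing difference at each intensity.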